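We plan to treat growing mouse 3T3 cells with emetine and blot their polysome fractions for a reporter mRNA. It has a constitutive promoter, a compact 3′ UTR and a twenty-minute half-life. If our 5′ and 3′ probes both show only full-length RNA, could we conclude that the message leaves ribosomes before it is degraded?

Best answer: You would be arguing from a missing intermediate in a system with uninterrupted input. Such systems show you mainly the long-lasting form, and a rapid step can carry all the traffic while remaining nearly invisible. Your promoter keeps supplying intact RNA, so that blot would fit decay on ribosomes as well as decay off them.

For a more sensitive test, let the existing transcripts run down for about one half-life with transcription blocked, and only then add emetine. This brings out fragments in fly S2 cells, though I can't promise the same in 3T3.

Try twenty minutes of actinomycin D at 5 µg/mL, followed by ten minutes with emetine also present at 100 µg/mL. Set this beside a shorter block and your original treatment, and confirm that the polysome trace holds up. If it helps, shortened polysomal RNAs seen only by the 3′ probe should gain relative to the full-length band.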